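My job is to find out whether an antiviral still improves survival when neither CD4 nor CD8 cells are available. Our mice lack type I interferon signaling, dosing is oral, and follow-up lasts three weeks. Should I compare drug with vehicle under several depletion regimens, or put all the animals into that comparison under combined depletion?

Going straight to the largest removal skips intermediates, which can behave worse than either extreme. A partly trimmed RNA can misfold while a shorter one folds properly, probably because leftover strands mispair. Similarly, mice short of one subset can fare worse than mice short of both. Labs differ on this, so any claim about subsets would need its own check.

It might well happen in our mice. But it only fools someone who infers the intermediates from the extreme, and my question specifies that both subsets are absent. No single-depletion result could change that answer.

I'll take the second option: deplete both throughout, randomize to drug or vehicle, and compare survival by log-rank test.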